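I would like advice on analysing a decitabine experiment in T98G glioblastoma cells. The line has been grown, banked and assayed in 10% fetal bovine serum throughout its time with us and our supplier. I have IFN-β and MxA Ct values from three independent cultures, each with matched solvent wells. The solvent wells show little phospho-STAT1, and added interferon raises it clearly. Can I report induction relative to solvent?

Your cells have been kept in fetal bovine serum throughout, which settles the main concern about the medium. Vehicle wells can be misleading when cells grow in human platelet lysate, because that supplement can activate interferon signalling itself. Yours have had no such exposure, so no medium switch or comparison is needed. Go ahead as planned. Subtract the reference gene Ct from each target Ct, subtract the matched solvent ΔCt, and calculate 2^(−ΔΔCt). Run statistics on the ΔCt values, and report all three cultures alongside your interferon positive control.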